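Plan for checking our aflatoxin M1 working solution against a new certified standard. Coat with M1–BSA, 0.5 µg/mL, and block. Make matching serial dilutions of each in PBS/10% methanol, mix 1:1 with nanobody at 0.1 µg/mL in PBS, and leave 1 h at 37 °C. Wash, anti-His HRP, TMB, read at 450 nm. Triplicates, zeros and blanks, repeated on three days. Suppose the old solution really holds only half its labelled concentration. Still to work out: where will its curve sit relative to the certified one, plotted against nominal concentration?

This is a competitive assay. Free M1 occupies the nanobody and keeps it off the M1–BSA coat, so A450 falls as toxin rises. After subtracting blanks and dividing by the zero wells, each series should give a descending sigmoid of B/B0 against log concentration. The wells respond to the amount of toxin actually present, whatever the label says.

Could the methanol disturb the nanobody enough to confuse the comparison? Mixing 1:1 takes it from 10% to 5%, which these stable domains generally tolerate well. More importantly, both series are made in the same diluent, so the methanol is the same in each and constant along the dilutions. Even if it weakened binding slightly, it would move both curves together and leave the gap between them unchanged. It could spoil the comparison only by destroying most of the usable signal, which is not a realistic expectation at 5%.

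At any nominal concentration, the old solution supplies half as much M1 as the certified standard. It competes less and leaves more nanobody on the plate, giving a higher absorbance through the sloping part of the curve. Reaching any given inhibition takes twice the nominal concentration. For example, if the certified standard gave 50% inhibition at 1 ng/mL, the old solution would do so at a nominal 2 ng/mL. The analyte and antibody are the same, so the slope and upper plateau should match, as should the lower plateau if both series go high enough.

Absolute absorbances and IC50 values may drift across the three days, so I will calculate the ratio within each day. A twofold difference should be readily resolved with this replication.

The old solution's curve will sit parallel to the certified one and twofold to its right, about 0.30 log10 units, with an apparent IC50 twice as high.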